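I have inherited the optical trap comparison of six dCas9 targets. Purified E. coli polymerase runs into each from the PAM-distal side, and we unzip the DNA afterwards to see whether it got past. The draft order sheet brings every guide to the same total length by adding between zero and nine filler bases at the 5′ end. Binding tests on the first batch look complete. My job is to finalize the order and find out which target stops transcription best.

The filler has to go. Equal length looks tidy, but those bases would dangle exactly where the guide starts coming off. As polymerase rezips the bubble, a loose 5′ tail makes passage easier, probably by giving RNA–DNA separation a head start. I would be confusing target differences with tail differences, and complete binding would never warn me, because eviction comes later.

I will order all six unpadded. For one target, I will also order a filler version and a version with a six-nucleotide inverted repeat that pairs with the displaced DNA strand. That repeat bridges the bubble and should cut read-through severalfold. The filler penalty has little evidence behind it and no established length dependence, so I cannot simply subtract it.

A pilot will set the numbers. Telling 40% from 60% needs about 100 collisions per guide, spread across chambers. I will keep chase time and GreB fixed, and correct for empty templates, polymerase that never arrives, and spontaneous protein loss, measuring dCas9 loss separately for each guide.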